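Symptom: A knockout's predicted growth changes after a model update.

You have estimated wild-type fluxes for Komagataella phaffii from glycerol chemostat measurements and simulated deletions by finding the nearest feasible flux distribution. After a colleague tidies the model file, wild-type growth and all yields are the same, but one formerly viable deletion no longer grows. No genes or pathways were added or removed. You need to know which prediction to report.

**Likely cause:** Check whether any equations were multiplied through, for example to clear fractions. That shrinks their fluxes and reweights any objective summed over fluxes, including either form of MOMA. Lethality can change as a result, and neither file has the better claim.

**Fix:** Switch to metabolite turnover distance (MiMBl), where the multiplier cancels.

1. Make all fluxes nonnegative by splitting reversible reactions in matrix S and reference w.
2. Compute production, tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, for intracellular metabolites, including cofactors.
3. Impose the knockout, bounds and Sv = 0, then minimize Σₘ|tₘ(v) − tₘ(w)|.
4. Freeze that value, break ties with the lowest Σ|vᵢ − wᵢ|/|wᵢ| over nonzero references, and report biomass flux.

**Confirm:** Both files should now give the same distance and growth. If they differ, check that bounds and references were converted too, and compare the growth ranges allowed at the optimum. Prohibit simultaneous opposing fluxes if they appear, and try alternative reference fits. Agreement does not establish accuracy, which is little tested, so culture the disputed mutant.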